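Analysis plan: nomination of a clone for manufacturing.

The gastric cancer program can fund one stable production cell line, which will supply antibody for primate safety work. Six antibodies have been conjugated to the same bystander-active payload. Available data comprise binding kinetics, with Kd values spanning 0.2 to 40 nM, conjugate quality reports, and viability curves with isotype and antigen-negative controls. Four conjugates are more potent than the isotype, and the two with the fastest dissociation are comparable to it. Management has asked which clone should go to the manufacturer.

Nomination will await reduced-dose xenografts. No selectivity threshold from culture will apply, however lenient, because it could exclude the best clone. Nonspecific killing can occur at concentrations where a moderate binder occupies little antigen, while in animals that binder may penetrate farther and circulate longer.

Eligibility will require acceptable conjugate quality, internalization, and specific cell binding after conjugation, titrated well above Kd. Viability data will describe payload sensitivity and background killing only.

Eligible candidates and the isotype conjugate will be compared at equimolar doses and matched drug loading. Doses will fall in roughly threefold steps until candidates separate. A tie at a high dose will count as unresolved.

The primary endpoint will be tumor control at low doses through six to seven weeks. Supporting measurements will be tumor human IgG staining at 24–72 hours and circulating antibody over at least three weeks, since first-week exposure can look identical.

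The clone combining durable control with acceptable tolerability will be nominated. Evidence is too limited to specify a preferred Kd, and primate safety findings may still force a payload change.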